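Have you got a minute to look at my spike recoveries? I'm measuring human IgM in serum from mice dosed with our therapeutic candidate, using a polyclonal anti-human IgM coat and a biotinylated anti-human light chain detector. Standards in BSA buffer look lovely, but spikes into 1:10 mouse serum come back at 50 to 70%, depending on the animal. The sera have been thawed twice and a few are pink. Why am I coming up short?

Your likeliest problem is matrix suppression, since 10% serum behaves quite differently from BSA buffer. Spike predose sera at 1:10, 1:50 and 1:100. Use the lowest dilution giving 80 to 120% recovery, and make your standards in the same concentration of pooled naive mouse serum.

If you spiked sera from dosed animals, anti-drug antibodies could also be masking the IgM, especially a week or more after dosing. Poor recovery only after dosing points to this. Acid dissociation can help, but check that your IgM survives it.

If dilution fails even in naive serum, mouse IgM may be competing for capture. Try a coat verified not to bind mouse IgM, since even a mouse-adsorbed one may still bind it.

Two thaws and mild hemolysis are less likely culprits, but check whether the pink samples recover worst, and aliquot future bleeds.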